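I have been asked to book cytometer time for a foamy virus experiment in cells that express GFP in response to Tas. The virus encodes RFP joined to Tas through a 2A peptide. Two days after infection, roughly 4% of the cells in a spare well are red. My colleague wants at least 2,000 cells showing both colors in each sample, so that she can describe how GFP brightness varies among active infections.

I can size this run directly from the red fraction. Recording 2,000/0.04 = 50,000 cells gives about 2,000 red events, and the vast majority should also be green.

I would need a much larger allowance if RFP had its own constitutive promoter. Such a marker also lights up silent or defective genomes, and perhaps only a tenth of red cells would activate the indicator. Here, though, RFP and Tas are translated from the same message. A red cell is already making Tas, so that allowance would only waste instrument time.

I will set the stopping count at 70,000 live single cells, which meets her target as long as a little over 70% of red cells are green. I will set gates and compensation with uninfected and single-color controls, glance at the double-positive count in the first tube, and report the median and spread of GFP intensity. The result will describe active infections, which are exactly the cells she asked about. An ordinary booking will do.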